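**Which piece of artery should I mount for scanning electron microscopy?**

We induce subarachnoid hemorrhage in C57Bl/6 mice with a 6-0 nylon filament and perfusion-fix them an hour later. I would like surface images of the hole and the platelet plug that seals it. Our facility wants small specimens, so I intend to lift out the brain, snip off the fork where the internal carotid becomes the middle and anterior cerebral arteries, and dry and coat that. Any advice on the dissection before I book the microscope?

**Best answer**

Most people take the fork because diagrams put the puncture there, but in C57Bl/6 mice that will probably lose most of your holes. The filament usually seems to exit earlier, in the proximal intracranial internal carotid artery (ICA). The vessel turns by roughly 55° just inside the skull, and stiff nylon probably carries straight on through the wall. Your specimen has to start at the carotid canal.

First find out where your own filament goes.

1. In a few freshly euthanized mice of your strain, advance it about 2 mm past resistance and leave it there to mark the tiny hole. Resistance can come from the bend, or be absent, so it does not tell you that you have reached the fork.
2. Open the skull along the sides from the foramen magnum, take off the calvarium, and press gently on the cerebellum to ease the brain off the base.
3. Follow the filament from the canal, note its exit, and cut it before removing the brain.

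Then prepare the microscopy specimens.

4. With the ICA in view, sever it flush with the canal's inner opening. This cut matters most, because pulling the brain out blindly can leave the tear behind.
5. Make the far cuts beyond the fork, keeping a middle cerebral stump and the proximal anterior cerebral artery, since some punctures do occur there.
6. Mount the whole length and scan from the canal end. Accept a breach only if intact vessel lies on both sides.
7. If you find none, or it meets the cut edge, inspect the stump in the skull. If that keeps happening, consider decalcifying and sectioning bone and artery together.

The evidence is thin and mostly from cadavers, and these landmarks lack histological validation. Repeat the mapping if you change strain or filament.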